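Does a stimulus keep working for as long as it is supplied? Young female fruit flies kept in cold, short days have almost no yolk at three weeks. Several weeks later many have it again, though the incubator is unchanged. Their arrest probably loosens with time.

Nor does repetition guarantee an effect. Volunteers who dwell on a stressful speaking task the first time may not do so weeks later, perhaps because they know what is coming. In each case, the history of exposure changes the answer.

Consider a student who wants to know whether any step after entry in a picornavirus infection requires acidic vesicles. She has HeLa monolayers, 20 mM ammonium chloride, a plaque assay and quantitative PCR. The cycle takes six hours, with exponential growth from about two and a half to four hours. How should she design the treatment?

Her question spans several stages, inviting one exposure that covers them all. But whatever comes late is then tested in a system that may have stopped responding. Cells long bathed in drug would resemble the chilled flies or returning volunteers, and she could miss a sensitive stage.

This does happen with at least one picornavirus. Continuous ammonium chloride leaves final yield normal, whereas the same dose begun during exponential growth sharply reduces titer, RNA and capsids. Whether cells compensate or the abrupt shift damages something is unresolved.

She should therefore vary the time of addition before accepting a negative result. Separate cultures should first receive drug after adsorption and at two, three, four and five hours, with matching medium changes in controls. She should harvest all at six hours and compare titer and RNA for each start.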